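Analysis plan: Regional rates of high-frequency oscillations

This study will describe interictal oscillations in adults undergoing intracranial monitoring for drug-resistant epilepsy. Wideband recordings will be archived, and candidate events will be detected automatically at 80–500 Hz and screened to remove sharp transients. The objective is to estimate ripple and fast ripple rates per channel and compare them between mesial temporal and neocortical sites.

Detections arise whenever enough energy enters the passband. Because short oscillations spread energy widely, this includes bursts centered below 80 Hz, which neither steep filtering nor transient screening reliably removes. If they form a fifth of events, ripple counts will be inflated by a quarter or more. Their share is poorly established and will be reported per patient.

Frequencies will therefore come from unfiltered data, with the search extended below the detection band. After line noise is addressed, a one-second segment centered on each event will undergo a Stockwell transform. The filtered signal will supply only the time of the Hilbert envelope maximum. At that time, we will identify the peak between 60 and 500 Hz, requiring a trough that separates it from slower activity.

Each channel will receive three rates: gamma below 80 Hz, ripples from 80 to under 250 Hz, and fast ripples at 250–500 Hz. Regions will be compared within each class. If a patient's peaks accumulate at 60 Hz, the search floor will be lowered where line noise permits.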